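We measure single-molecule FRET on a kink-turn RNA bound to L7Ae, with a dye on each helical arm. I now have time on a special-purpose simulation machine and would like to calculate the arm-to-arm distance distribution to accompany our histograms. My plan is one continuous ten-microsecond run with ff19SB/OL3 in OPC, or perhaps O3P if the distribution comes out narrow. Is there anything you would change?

I would divide that allocation between two fixed-charge models. A kink-turn depends on 2′-OH tertiary contacts, and OPC can disrupt intricate folds of this general kind, often only after 500 ns. It may also erode the protein interface, although evidence for that is sparse. Either event could masquerade as a low-FRET state.

Keep your OPC system and add ff14SB/OL3 in SPC/E, using the appropriate ion parameters for each. Run roughly four 500 ns replicas of both, then extend them. For the entire run, plot arm separation beside the kink-turn's tertiary hydrogen bonds and its contacts with L7Ae. If the arms spread as those contacts vanish only in OPC, withhold any assignment to an experimental peak. Compare both distributions with your measurements, since the steadier model is not automatically correct.

Avoid switching to O3P to widen the distribution. Paired with ff19SB/OL3, it can disorder protein within hundreds of nanoseconds while the RNA still looks normal. If you explore it, calculate protein RMSD separately and examine loops, termini and any metal sites before accepting the added breadth.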